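A quick look at a yeast blot can rank two treatments backwards. Recycling of the endoplasmic reticulum is measured by cleavage of a tag in the vacuole, the cell's digestive compartment. The reducing agent DTT stimulates recycling but probably hinders cleavage, so it can appear weaker than starvation when it is stronger.

Soil can mislead similarly. Added sugar may lower the carbon dioxide released from native organic matter, suggesting slower decay, even as nitrogen release rises. Possibly the microbes respire the sugar while still digesting the older material. In both cases, the treatment seems to alter how a process becomes visible.

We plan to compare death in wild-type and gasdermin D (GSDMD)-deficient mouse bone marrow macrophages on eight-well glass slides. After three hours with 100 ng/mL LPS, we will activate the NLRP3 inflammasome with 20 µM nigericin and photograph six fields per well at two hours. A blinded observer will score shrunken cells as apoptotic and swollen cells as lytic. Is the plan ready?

Here, too, the treatment has its own route to the evidence. Shape stands for the death programme, as tag cleavage stood for recycling and carbon dioxide for decay. But shape also depends on ion and water balance, and nigericin carries ions across membranes.

GSDMD-deficient macrophages given nigericin can look swollen and necrotic while their apoptotic caspases are active, probably through osmotic effects. The observer could then undercount apoptosis enough to call both genotypes lytic. Laboratories differ on this, so check it in a pilot comparing nigericin with ATP.

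For scoring shape, use 5 mM ATP. Include an NLRP3-inhibited control, and disregard transient blebbing. Add a fluorogenic caspase-3/7 substrate and 0.1 µg/mL propidium iodide (PI) two hours before stimulation, record a baseline, and image every few minutes. Pyroptotic cells also turn substrate-positive, so classify by timing. Score shrinkage with caspase signal clearly ahead of PI as apoptosis, swelling with simultaneous signals as primary lysis, and conflicting cells as ambiguous.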